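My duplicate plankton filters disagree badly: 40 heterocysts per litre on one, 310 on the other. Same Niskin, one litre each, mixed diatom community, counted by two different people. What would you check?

I'd check the counters first, by having both people recount both filters blind on the same microscope. If the gap follows the person, it's scoring, and if it follows the filter, it's sampling or preparation.

1. They may be counting different things. Heterocysts inside diatoms are easily missed in brightfield, and one person may be including free trichomes or scoring vegetative cells. Agree on rules using shared photographs, and find trichomes by their phycoerythrin fluorescence.
2. The raw counts may be tiny or scaled wrongly. Four versus 31 is already a real discrepancy for independent cells, but a few chains can produce it. Check the area and volume factors, and scan whole filters, recording heterocysts per chain.
3. The Niskin may have stratified, since diatom chains sink or float while it stands. Next time, drain it into a carboy, invert gently and fill the duplicates in alternating portions.
4. One filter may have lost cells or signal. Compare pore sizes, vacuum and storage, and look for broken hosts, faded pigment or material beyond the sealing ring.

Count the host diatoms too. If they differ by a similar factor, suspect uneven sampling or leakage, whereas similar host numbers point to scoring or fading.

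If the difference survives recounting, report both values with their mean of 175 per litre, and take triplicates next time, aiming for about 100 chains or solitary hosts per sample.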